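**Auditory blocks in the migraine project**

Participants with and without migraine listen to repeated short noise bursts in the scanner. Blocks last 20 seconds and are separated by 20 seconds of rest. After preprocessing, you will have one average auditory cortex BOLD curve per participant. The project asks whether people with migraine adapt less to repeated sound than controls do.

An early-to-late drop cannot answer this alone. Each burst's undershoot lowers subsequent responses, so shallower undershoots raise the plateau without any change in adaptation.

1. Compute percent change from −4 to 0 seconds, checking recovery so that the previous block does not distort baseline.
2. Average 4–6 seconds (transient), 12–20 (sustained) and 26–30 (offset), confirming the windows on pooled data. The offset gauges the undershoot.
3. Compare groups on each and on sustained minus transient. Differing transients may reflect gain.
4. Most importantly, if offsets may differ, retest the plateau in offset-matched subgroups and fit sustained ~ group + transient + offset. Keep the unadjusted result too, because adjustment can remove real effects.
5. Because the evidence is limited, check qualitatively whether undershoot alone recreates the gap. Convolve an event (1 for one second, −0.20 for three) with a single gamma peaking at 5 seconds, then with the burst train. Vary only the negative amplitude to approximate each group's offset.
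6. Suggest altered adaptation only if the gap survives with confidence intervals showing comparable transients and offsets.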